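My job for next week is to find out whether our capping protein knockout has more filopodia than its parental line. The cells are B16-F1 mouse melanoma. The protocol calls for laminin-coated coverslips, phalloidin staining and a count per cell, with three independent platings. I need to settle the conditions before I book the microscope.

Could a single coating give me the wrong answer? It does with NIH 3T3 fibroblasts lacking capping protein. On fibronectin they make heavy stress fibers and extra focal adhesions, and it takes bare glass or poly-L-lysine to bring out their filopodia. If I had those cells, or a negative from some other strongly adherent knockout, I would want a weakly adhesive surface alongside.

But I have B16-F1 on laminin, and B16-F1 knockouts form abundant filopodia on exactly that coating. The phenotype is visible under the conditions already in the protocol, so another surface would add coverslips without changing my answer.

What I do need is a fair comparison. I'll coat all the coverslips for each plating together, seed both lines sparsely in the same medium, and fix them after the same interval. I'll code the slides before counting and use one definition of a filopodium throughout. The conclusion will specify that the cells were on laminin.

I'm booking the microscope for the protocol as written, with laminin only.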